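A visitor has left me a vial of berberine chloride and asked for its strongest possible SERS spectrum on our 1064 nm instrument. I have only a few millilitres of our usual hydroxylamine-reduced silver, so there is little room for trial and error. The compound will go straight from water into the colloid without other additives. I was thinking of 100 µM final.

That would waste the silver. Berberine itself builds the enhancing aggregates, and 10-100 µM gives several times less signal than the narrow peak near 1 µM, while 0.1 µM gives none. I will mix 25 µL of 20 µM solution with 475 µL of colloid and read it immediately. Since that optimum is approximate, I will try a dose on either side, looking for the strongest extinction band near 700 nm. Simply seeing aggregates, or calculating a monolayer, cannot tell me I have reached the peak.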